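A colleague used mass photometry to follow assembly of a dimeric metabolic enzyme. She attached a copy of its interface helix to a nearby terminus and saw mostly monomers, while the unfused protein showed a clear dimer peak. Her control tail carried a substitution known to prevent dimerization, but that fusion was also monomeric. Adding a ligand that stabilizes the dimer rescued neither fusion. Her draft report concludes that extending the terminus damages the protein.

She should measure a scrambled-tail fusion before reporting damage. It needs the same linker and amino acid composition, with the contact residues rearranged so that they no longer line up on one helical face. She should then record unfused, native-tail and scrambled proteins at the same final concentration in the same buffer, both with and without ligand.

Her present control may simply be another competitor. In a mutant homodimer, both subunits carry the defect. In her fusion, only the tail does, and tethering keeps it concentrated beside an intact interface. That can suffice to suppress the dimer peak entirely. The failed rescue settles nothing, because a ligand that shapes the interface for a partner may equally shape it for a tail resembling that partner.

If the scramble gives the unfused dimer fraction while the native tail gives monomers, she can report a specific block. If it also gives monomers, she needs a second scramble and a linker-only construct to distinguish chance binding from damage. Support for this approach comes mainly from activity assays on one protein, so her own comparison must decide.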